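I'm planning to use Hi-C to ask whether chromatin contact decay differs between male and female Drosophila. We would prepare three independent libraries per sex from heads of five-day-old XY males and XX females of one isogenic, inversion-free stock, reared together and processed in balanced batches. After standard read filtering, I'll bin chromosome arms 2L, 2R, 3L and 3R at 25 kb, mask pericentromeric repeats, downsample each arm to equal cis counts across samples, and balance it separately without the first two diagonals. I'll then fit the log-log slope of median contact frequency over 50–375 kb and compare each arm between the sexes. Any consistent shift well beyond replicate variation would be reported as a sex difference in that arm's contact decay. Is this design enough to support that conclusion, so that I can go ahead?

Your restriction to autosomes deals with the most serious difficulty in comparing the sexes. Hi-C counts ligations between nearby DNA ends, and because fly homologs pair in somatic cells, contacts between the two copies are scored as cis along with contacts within one copy. On the X, females have that extra contribution and males do not, so the slopes could differ without any change in folding. On your four arms, both sexes have two copies, with matching sequences and no inversions to disrupt pairing. Any remaining sex difference in autosomal pairing would be a real difference in the contacts you say you are measuring.

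The sex chromosomes could still intrude indirectly. Reads from Y repeats could mismap to autosomes, but read filtering and pericentromeric masking should remove most of them, and a median resists the odd affected bin. Autosomes also take a larger share of male reads, but downsampling and balancing each arm separately removes that effect.

Library quality can change a slope too. Undigested and self-ligated fragments mainly inflate the first two diagonals, which you exclude. Random ligation flattens the curve most at long distances, where true contacts are scarce, and should matter much less at 50 to 375 kb. Variation in fixation or digestion has little reason to track sex in balanced batches of the same tissue, and your independent libraries will show how large it is. The shared stock, age and rearing take care of the obvious biological confounders.

Each library averages over the neurons, glia, fat body and other cells of the head, weighted by their DNA. Your result will therefore describe whole heads, which suits the conclusion you propose, since you are not assigning it to a cell type or mechanism. Three libraries per sex might miss a subtle shift, but you only intend to report consistent ones well beyond replicate variation.

I am confident that the design supports reporting such a shift as a sex difference in that arm's contact decay in adult heads. Go ahead as planned.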